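An embryologist would assume that cells turning around a graft are responding to the gene knocked down in it. But I read that in jellyfish embryos a badly integrated graft can reorient its neighbours anyway, probably through strain or altered adhesion. Control grafts and confirmation without surgery are needed, because merely introducing material has consequences.

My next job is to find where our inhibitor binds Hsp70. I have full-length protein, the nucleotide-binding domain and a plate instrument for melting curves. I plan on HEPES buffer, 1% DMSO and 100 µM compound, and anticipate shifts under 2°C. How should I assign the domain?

Against solvent alone, I would be crediting the inhibitor's design with everything its presence does. The compound is my graft, and the shift my reorientation. Weak contact, probably with hydrophobic surface, could make me invent a site in the deleted region.

Losing a small shift on truncation isn't enough, since detergent can give that pattern too. My control graft will be 100 µM CHAPS, on both constructs at 7.5 µM, with matched DMSO. Other labs' findings vary, so I must see how far it moves my proteins, up or down. Then I'll run surface plasmon resonance in twofold dilutions from 200 µM, solubility permitting, and name a domain only if binding saturates with plausible stoichiometry and the constructs agree.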